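Staining for O4 is meant to show which rat fat stromal cells have been reprogrammed into oligodendrocytes, the brain's myelin-making cells. Yet the factor Sox10 alone switches O4 on without completing the conversion, so inadequate recipes look successful.

The mouse driver γGT-Cre is meant to confine gene deletion to the kidney. It can also delete in the spine, which a routine check of one long bone misses. Spinal deformities possibly arise there, yet get attributed to renal effects. In each case, the selection is broader than the name attached to it.

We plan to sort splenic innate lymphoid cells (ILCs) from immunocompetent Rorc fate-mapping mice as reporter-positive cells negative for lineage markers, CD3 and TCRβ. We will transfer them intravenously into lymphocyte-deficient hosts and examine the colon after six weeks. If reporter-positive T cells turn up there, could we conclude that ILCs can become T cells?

The claim depends on a staining rule having delivered one cell type. When such a rule admits a second population, whatever that population does is ascribed to the first. Our equivalent of the unconverted cell or the unexamined spine is the αβ T cell that bears the reporter but has temporarily lost surface CD3 and receptor. Its descendants could look like converted ILCs, so the conclusion would not follow.

Even after CD3 and TCRβ exclusion, apparent T cells can represent roughly 40–80% of this gate. CD5 reveals them, and must be excluded before we call the input ILCs.

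1. Stain CD5 in a dedicated channel.
2. Draw its boundary from a fluorescence-minus-one control and the donor's T cells.
3. Sort both fractions and compare Trac and Trdc transcripts with αβ T, γδ T and non-T-cell controls.
4. Transfer the fractions separately. If carryover is responsible, the T cells should come mainly from the CD5-positive fraction.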